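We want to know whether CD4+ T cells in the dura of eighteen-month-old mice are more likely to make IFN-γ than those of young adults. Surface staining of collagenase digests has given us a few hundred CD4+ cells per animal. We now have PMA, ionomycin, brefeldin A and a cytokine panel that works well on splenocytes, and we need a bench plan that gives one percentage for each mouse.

Stimulate each dura while it is still whole, and digest it afterwards. This order follows from what a cell must go through to be counted.

Your percentage describes only cells that survive both extraction and hours of stimulation. The familiar sequence, digestion followed by stimulation, is reported to leave substantially poorer viability in dura, perhaps because freshly digested cells tolerate PMA and ionomycin badly. With n survivors and a positive fraction p, the counting standard error is √(p(1−p)/n). A 20% result therefore carries two percentage points of error with 400 cells and four with 100. If producers die preferentially, the percentage also falls, and adding mice cannot remove that bias. The procedure should therefore protect survival.

1. Peel the dura from the skullcap in ice-cold PBS, keeping it intact.
2. Immerse it in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A at the supplier's working concentration for 4 hours at 37°C in 5% CO₂.
3. Digest for 30 minutes at 37°C in 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I.
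4. Vortex, pipette firmly, filter at 70 µm and wash twice in cold PBS.
5. In a V-bottom plate, stain for viability and surface markers, then fix, permeabilize and stain for IFN-γ.

Two sensible but untested precautions are to include brefeldin A during digestion, since its block is reversible, and to recover stray cells by spinning down the stimulation medium.

The viability advantage is an unquantified observation from one laboratory, and the concentrations are working values. Before using the aged mice, try both orders on a few matched duras with identical reagents. Compare viability, absolute live CD4+ counts and signal above an intact dura given only brefeldin A. Continue stimulating splenocytes in suspension.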